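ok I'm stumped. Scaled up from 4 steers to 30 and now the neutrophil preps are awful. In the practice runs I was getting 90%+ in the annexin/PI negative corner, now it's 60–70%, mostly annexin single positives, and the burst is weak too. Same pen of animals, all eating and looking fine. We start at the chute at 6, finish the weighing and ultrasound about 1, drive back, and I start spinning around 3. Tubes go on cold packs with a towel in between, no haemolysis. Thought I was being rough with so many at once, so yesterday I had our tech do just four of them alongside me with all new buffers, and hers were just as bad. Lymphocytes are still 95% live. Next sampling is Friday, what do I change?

Change the time between bleeding and spinning. Your first tubes now wait about nine hours, presumably far longer than with four steers. Neutrophils enter apoptosis within hours, even in chilled blood from healthy cattle, while lymphocytes hold up, which fits the annexin single positives and weak burst. Switching between EDTA and ACD won't buy time. Your tech's result makes handling and buffers unlikely.

For Friday:

1. Start isolation within three hours of bleeding each batch's first steer, as a working limit. Subtract packing, driving, handover and a margin to get your bleeding window. If all 30 fit, including bench time, bleed them in a quick first pass and send the tubes straight back to your tech, then do the weighing and ultrasound. Otherwise, have a driver take batches every hour or so.
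2. Process in batches of six to eight and assay each promptly, so the wait doesn't just move to the bench. Balance treatment groups across batches and keep delays similar, since function can shift even within three hours.
3. Check the box temperature, my second suspect. Chilling and rewarming can activate and clump neutrophils, and packs may warm up by afternoon. Put a logger beside the tubes and match the practice conditions. If those were different or unknown, try a steady 18 to 22 °C for a short hold, but check viability, since the three-hour guide is for chilled blood.
4. Run a small comparison on three steers, with three tubes each. Process one promptly, and hold the others until 3, one on your cold packs and one at room temperature. If only the prompt tubes are good, it's time. If one held set is clearly better, temperature matters too. If even the prompt tubes are poor, check what else changed with scale, such as tube type, fill volume or time in lysis solution.

If you can't get blood back sooner, bleed smaller groups just before leaving (at a consistent time after feeding), split the sampling over several days, or isolate on site. You could also validate a whole-blood burst assay started at the farm.

Before Friday, plot your existing viability against chute order, since the earliest animals should tend to be worst. Treat the burst data from those runs cautiously, and record the draw and spin times for every tube from now on.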